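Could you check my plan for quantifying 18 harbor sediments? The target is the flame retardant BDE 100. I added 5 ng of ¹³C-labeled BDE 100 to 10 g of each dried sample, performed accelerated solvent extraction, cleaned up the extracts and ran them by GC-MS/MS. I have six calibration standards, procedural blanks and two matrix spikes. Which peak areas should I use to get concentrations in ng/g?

Use the single peak matching your standard in each channel. Adding a second peak is necessary for hydroxylated 6'-OH-BDE 100, whose native and labeled forms partly become an earlier-eluting compound in reversed-phase LC, especially after accelerated solvent extraction. Your target is BDE 100 itself, so ordinary integration applies, and including a neighbor could count another congener.

Confirm coelution with the label and the confirmation transition. Convert the native/labeled area ratio to an amount ratio with your calibration, multiply by 5 ng and divide by 10 g. Review blanks and spike recoveries as usual.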